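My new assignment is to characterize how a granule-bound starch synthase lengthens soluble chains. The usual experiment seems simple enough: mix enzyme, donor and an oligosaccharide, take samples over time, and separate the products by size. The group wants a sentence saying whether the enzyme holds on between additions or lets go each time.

I may need a different answer for each length. Barley's enzyme apparently lets short chains go, accumulates seven-residue chains, and starts holding on near eight, where activity climbs sharply. Seven alone would confuse speed with retention. That may not generalize, so I'll first measure rates, k(n), across lengths at identical subsaturating molarity. Next I'll extend both maltotriose and something past any jump, probably eight to ten residues. Release after every step predicts concentrations obeying dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). At equal glucose incorporation, I'll check both reactions for surplus long products.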